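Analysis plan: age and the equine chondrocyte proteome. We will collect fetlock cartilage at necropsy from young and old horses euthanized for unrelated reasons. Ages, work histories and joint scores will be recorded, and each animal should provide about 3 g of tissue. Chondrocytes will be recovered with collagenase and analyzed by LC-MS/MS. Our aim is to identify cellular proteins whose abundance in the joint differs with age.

Living chondrocytes remodel their proteome during digestion, so an apparent age effect could reflect different responses to isolation. Faster digestion with translation inhibitors would leave signaling and degradation running.

Because we need no viable cells, fresh fragments will first be fixed in 0.1% paraformaldehyde for 2 hours at 4°C. After a PBS wash, they will receive 0.1% pronase for 1 hour and 0.1% type I collagenase overnight, both at 37°C. Strained, washed cells will undergo 5% SDS lysis, S-Trap processing and data-independent acquisition. Lightly fixed cartilage still releases its cells, and we anticipate roughly 7,000 quantifiable proteins.

Performance in horses needs confirming. Cartilage from several animals will be halved and fixed either before or after digestion. Paired tests on log2 intensities will require a 1.5-fold change and Benjamini-Hochberg adjusted P below 0.05. Halves fixed first should contain much less HMOX1, NOS2 and MMP3. Otherwise, we will fix sooner and cut smaller fragments.

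Age comparisons will use only tissue fixed first, interpreted as approximating the native state.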